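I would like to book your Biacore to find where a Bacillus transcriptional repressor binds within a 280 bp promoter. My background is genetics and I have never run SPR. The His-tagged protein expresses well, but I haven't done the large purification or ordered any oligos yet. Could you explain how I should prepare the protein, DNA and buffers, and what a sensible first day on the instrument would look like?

I would screen overlapping promoter fragments on one reusable streptavidin chip, using the ReDCaT method.

1. Purify about 1 mg by nickel affinity and gel filtration, with 1 mM TCEP if the protein has cysteines. Freeze aliquots above 50 µM, since concentrated stocks minimise glycerol artefacts.
2. Order thirteen 40 bp duplexes overlapping by 20, an unrelated control and any known operator. Extend one strand of each to complement a biotinylated 20-base linker. Anneal with the shorter strand in slight excess.
3. Use HBS-EP+ buffer throughout, omitting EDTA if your repressor needs metal and avoiding its inducer. If it has even one cysteine, add fresh 1 mM DTT, since disulfide-linked multimers can make some MarR-family repressors bind every fragment.
4. Book a full day. Immobilise linker on two flow cells, capture a duplex on one, inject protein for 60 seconds, then strip with 1 M NaCl, 50 mM NaOH.
5. Try the controls first, then screen at 10, 100 and 500 nM. Adjacent positives usually share the site.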